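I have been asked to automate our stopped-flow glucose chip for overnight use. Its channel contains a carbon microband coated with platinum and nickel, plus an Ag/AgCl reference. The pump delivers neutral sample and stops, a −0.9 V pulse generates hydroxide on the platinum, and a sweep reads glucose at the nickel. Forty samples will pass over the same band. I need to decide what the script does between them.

Nickel does the sensing, so I should clean for nickel, which probably retains gluconate while oxidized. After each sweep I'll leave the pump off, apply −0.2 V for 60 s, and then flush. The platinum tempts me toward oxidative cleaning, but even 0 to +0.2 V worsens reuse. Nor can I count on the next −0.9 V pulse, which may just react the residue further. The gentle hold must precede it. Since the setting is unproven on this chip, I'll compare raw-current drift at nearby potentials and without a hold.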